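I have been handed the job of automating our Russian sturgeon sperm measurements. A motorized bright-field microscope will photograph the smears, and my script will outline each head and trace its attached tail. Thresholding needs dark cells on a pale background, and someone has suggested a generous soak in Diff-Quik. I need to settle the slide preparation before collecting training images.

My script would faithfully measure swollen heads, because Diff-Quik enlarges them even once fixed. I cannot solve that with quick dips, which lose the tails, or with plain eosin, which also causes swelling. I need Spermac to get both parts at realistic sizes. I will fix for 5 minutes, dry for 15 at 37 °C, then run A, B and C for 1 minute each, rinsing in tap water every time. It has had little validation, so I will check my first outlines against electron microscopy dimensions before tuning any thresholds.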